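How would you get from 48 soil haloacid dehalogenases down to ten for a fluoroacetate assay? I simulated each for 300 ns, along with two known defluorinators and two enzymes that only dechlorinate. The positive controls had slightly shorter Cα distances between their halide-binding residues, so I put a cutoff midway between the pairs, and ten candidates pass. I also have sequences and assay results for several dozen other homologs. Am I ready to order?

Ordering now could exclude good enzymes while giving you false confidence in those ten. Four controls can fall on either side of a cutoff by chance, and across the wider family, pocket compactness does not separate the two activities. A tree will not cleanly separate them either. Some of the specificity comes from beyond the pocket, especially the C-terminus.

Use your several dozen assayed homologs to train a classifier. Align them with the 48 using a structure-aware program, and do not clip the tails. Drop invariant positions, one-hot encode what remains, and grow a 1,000-tree random forest, tuning it by cross-validation. Besides repeated stratified 80/20 splits, hold out whole clusters and compare with a nearest-homolog rule. If both predict badly, just maximize diversity.

Otherwise, order about eight dissimilar sequences with high full-length probabilities, ideally over 0.8, and two from further down, because this ranking has only a short track record. Run chloroacetate beside fluoroacetate so that you can tell nonfunctional protein from an enzyme that only dechlorinates.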